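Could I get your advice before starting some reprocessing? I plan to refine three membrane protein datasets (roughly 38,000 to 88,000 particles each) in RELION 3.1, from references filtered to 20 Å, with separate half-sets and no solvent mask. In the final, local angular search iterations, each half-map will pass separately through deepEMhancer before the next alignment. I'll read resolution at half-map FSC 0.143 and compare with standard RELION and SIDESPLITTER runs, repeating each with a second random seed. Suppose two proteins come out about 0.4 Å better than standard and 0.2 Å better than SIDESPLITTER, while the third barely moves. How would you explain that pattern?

If I imagine these gains proving false despite agreement between seeds, I arrive at the network both halves share. It could add similar protein-like detail to each reference, and alignment could then pull noise into agreement with that detail. A second seed would simply repeat the bias.

How much could get through? The network only supplies alignment references, while each new half-map is rebuilt from experimental images. Invented detail must therefore survive through small pose changes during late, local searches, after the structure has been established independently. Some inflation is possible, but I doubt it supplies the whole 0.4 Å, especially when SIDESPLITTER, which has no learned protein prior, improves the same two datasets. The additional 0.2 Å is less secure. Calculating FSC directly between enhanced maps would remove this protection, so I'd use the final unprocessed half-maps, evaluated identically across methods.

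There is also a good physical reason for improvement. Without a solvent mask, standard refinement aligns against solvent noise and disordered detergent or lipid as well as protein. SIDESPLITTER dampens locally noisy density, while deepEMhancer tends to remove the belt and background more completely.

I would therefore read the pattern as a modest, probably real improvement in alignment from cleaner references. The two responsive proteins probably have substantial disordered surroundings relative to their ordered mass. The third is probably already well aligned, or limited by flexibility, particle number or image quality. To support the last 0.2 Å, I'd look for better side-chain density and map-to-model FSC in the unenhanced reconstructions.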